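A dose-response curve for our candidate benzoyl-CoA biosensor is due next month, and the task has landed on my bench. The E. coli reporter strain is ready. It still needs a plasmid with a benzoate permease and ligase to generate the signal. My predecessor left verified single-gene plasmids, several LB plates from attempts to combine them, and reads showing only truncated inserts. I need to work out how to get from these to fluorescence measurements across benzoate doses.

I will first rebuild the plasmid with a slow benzoyl-CoA consumer, such as biphenyl synthase, alongside both genes. Without one, background expression and stray benzoate in LB probably sequester CoA, so searching those plates would mostly turn up defective clones and a misleadingly flat curve. Weak consumption may cover that trickle, making the longer insert easier to recover. This explanation is unconfirmed, and I will verify import and thioester formation before dosing. Since the consumer may lower the signal, I will keep it in every comparison strain and measure benzoyl-CoA alongside fluorescence.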